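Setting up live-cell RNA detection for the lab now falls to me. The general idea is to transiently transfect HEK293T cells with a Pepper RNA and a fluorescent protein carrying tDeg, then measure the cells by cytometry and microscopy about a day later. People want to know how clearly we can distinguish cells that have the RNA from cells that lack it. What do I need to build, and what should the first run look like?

My instinct is to pick a strong promoter and leave the degron to clear the excess, but that would cost me most of my contrast. In transiently transfected HEK293T cells, EFS makes (mNeonGreen)4-tDeg bright without Pepper, and circular Pepper raises it only about twofold. With UbC the background is nearly dark and activation is roughly tenfold. The weaker miniCMV is dark too, but its contrast is lower.

EFS makes considerably more reporter mRNA. Perhaps degradation can't keep up, or perhaps a constant fraction survives and becomes visible while the Pepper supply caps the signal. I needn't resolve that, because UbC helps either way.

So the work goes as follows.

1. I'll take the reporter plasmid, Addgene #129402, and exchange miniCMV for UbC with MluI and HindIII. This is the step that matters most.
2. I'll seed cells 24 h before transfection, in 24-well plates for cytometry and at 1 × 10^5 per 14 mm coverslip for imaging.
3. I'll transfect the reporter in triplicate with and without circular Pepper, Addgene #129405, using 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM. Only the wells without Pepper can tell me how much light the reporter gives by itself.
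4. After 5 h I'll change the medium, and then incubate for 24 h more.
5. I'll trypsinize and wash the cells, resuspend them in cold PBS, and read the FITC channel (525/40).
6. I'll divide mean fluorescence with Pepper by mean fluorescence without it, and image the coverslips to see the background directly.

For anyone who later needs more signal, there is the tandem split-GFP reporter with co-expressed GFP1-10, which under miniCMV roughly triples contrast with circular Pepper while keeping background negligible. For our standard setup, I'll start the UbC cloning today and write a no-Pepper control into every run.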